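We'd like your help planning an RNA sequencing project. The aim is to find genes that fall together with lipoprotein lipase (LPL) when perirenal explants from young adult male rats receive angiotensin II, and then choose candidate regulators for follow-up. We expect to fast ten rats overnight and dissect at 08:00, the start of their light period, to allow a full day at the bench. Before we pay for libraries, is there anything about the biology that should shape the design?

Yes, your gene list depends on LPL falling, and in that tissue it probably won't. The hormone suppresses LPL mRNA in explants from fed rats collected 6 or 12 hours after lights-on, but not detectably after collection at lights-on, at mid-dark or following a 12-hour fast.

Leave food available and dissect at 14:00. Use one preculture length, then split each rat's fat between vehicle and 1 µM angiotensin II for 12 hours. Don't substitute a two-day rest, since it's uncertain whether that erases the timing effect.

The cause is only partly understood. Suppression in isolated visceral fat cells requires phospholipase C β4, and in tissue this protein peaks in the second half of the light phase and drops with fasting. A shortage of it is thus the likely explanation, but remains unproven. LPL could instead be too low to fall further, or the pathway could be dampened downstream.

None of these possibilities changes the plan. Collect fed tissue at 14:00, confirm overall LPL suppression by qPCR, and then submit the paired samples for sequencing.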